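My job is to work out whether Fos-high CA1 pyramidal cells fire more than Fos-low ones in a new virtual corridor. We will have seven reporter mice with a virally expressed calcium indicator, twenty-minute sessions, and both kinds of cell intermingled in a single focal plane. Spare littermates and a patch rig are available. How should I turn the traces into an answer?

Imaging depth is the obvious worry, but intermingled cells in one plane lie under much the same tissue.

What bothers me more is that I would be counting events by their by-product, in groups selected for being biologically different. Whichever makes more by-product per event gets credit for extra events. Genomicists meet this when mapping proteins on DNA: certain sites shed more fragments, probably by breaking more readily, and look heavily occupied until compared with the starting material.

My fragments are photons, and my starting-material control would be the response to a known spike. Without it, I might call the groups alike when one fires more.

The direction can't be reasoned out, but limited slice evidence supplies it. Fos-induced CA1 cells give smaller transients for the same spikes, with similar kinetics and intrinsic properties. Common inference settings will probably shortchange them, so a tie would suggest higher firing or a different pattern.

I'll prepare littermates with the same virus, record neighbouring induced and non-induced cells in current clamp, and image single spikes and bursts. Integrated signal per spike, high over low, gives me a factor g. If responses are near linear, I'll divide the in vivo high-to-low ratio of integrated ΔF/F per second by g. If g changes with spike count, I'll report a range.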